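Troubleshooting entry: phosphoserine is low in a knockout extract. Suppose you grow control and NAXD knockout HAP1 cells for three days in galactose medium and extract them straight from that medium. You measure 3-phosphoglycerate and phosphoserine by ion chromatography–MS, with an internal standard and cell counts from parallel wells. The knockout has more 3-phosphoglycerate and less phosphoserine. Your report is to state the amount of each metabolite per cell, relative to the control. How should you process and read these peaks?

Process them as ordinary pool measurements, and report the difference.

The choice of tracer becomes a problem when you want to compare how these lines make new serine. A day of labeled glutamine puts only limited label into 3-phosphoglycerate, and growing the cells on glucose masks the defect. That job calls for a 10- or 30-minute pulse of [U-¹³C₆]glucose into the galactose cultures. Your report, however, asks only for amounts per cell, and the cells stayed on galactose until extraction. How well a tracer reaches the precursor cannot affect those numbers.

Divide each peak area by the area of the internal standard, and then by the cell count for that line. Divide each normalized value by the control mean, and give the resulting fold change with its spread across biological replicates.

The pattern fits the known defect. The knockout accumulates NADHX, a damaged form of NADH that inhibits phosphoglycerate dehydrogenase, the enzyme that takes 3-phosphoglycerate toward phosphoserine. Report that the knockout has raised 3-phosphoglycerate and depleted phosphoserine on galactose.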